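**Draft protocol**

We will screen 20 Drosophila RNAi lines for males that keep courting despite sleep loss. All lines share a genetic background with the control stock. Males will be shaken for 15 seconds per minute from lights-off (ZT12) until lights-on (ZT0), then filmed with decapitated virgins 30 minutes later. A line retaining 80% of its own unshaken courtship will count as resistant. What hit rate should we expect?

**Comments**

Background differences, the standard complaint about screens, are covered by your matched stocks.

Notice, though, that a hit is defined by nothing happening. Such a definition works only if the challenge is long enough, and suitably timed, to make ordinary animals fail. Otherwise ordinary animals qualify too.

Wild-type males court roughly normally after ZT12-ZT0 shaking, so I would expect many lines to pass, perhaps with the control stock among them. You could spend months following up meaningless hits. Courtship does drop after ZT16-ZT4, and drops severely after 16 hours. Why timing matters is unsettled, and your background may differ, so establish the deficit before screening.

1. Shake the control stock from ZT12 to ZT4 at 15 seconds per minute.
2. Shake a second group from ZT20 to ZT4 at 30 seconds per minute, matching the total shaking and end time.
3. At ZT4.5, assay both for 10 minutes beside undisturbed males, using about 24 per group.
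4. Screen on the 16-hour schedule if it strongly suppresses courtship and the eight-hour males court much more, which would point to sleep loss over mechanical stress.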